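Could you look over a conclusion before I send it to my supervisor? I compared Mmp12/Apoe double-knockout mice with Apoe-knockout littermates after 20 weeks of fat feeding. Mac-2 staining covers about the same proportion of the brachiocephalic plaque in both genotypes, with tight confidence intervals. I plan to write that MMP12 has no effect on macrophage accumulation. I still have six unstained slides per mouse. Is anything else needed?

Stain those slides for CD68 before writing that sentence. Mac-2 detects galectin-3, which only some plaque macrophages display. MMP12 cleaves galectin-3, and deleting it can lower macrophage content while raising the positive share. Those changes can cancel, however tight your intervals are.

Take CD68 as your measure of the total. Co-label galectin-3 and nuclei, and count throughout the plaque on three to five sections per mouse. Work out f = double-positive cells/all CD68-positive cells for each animal, and give it its own panel as a phenotype.

Then compare genotypes. Your knockout-to-control Mac-2 ratio, multiplied by f(control)/f(knockout), should land near the CD68 ratio. Treat that as a rough cross-check, and use only fractions you measured yourself.

Include smooth muscle actin too, as smooth muscle cells can express CD68, although proving their origin takes lineage tracing. Until the new staining is done, you can say only that Mac-2-positive area was similar and that total macrophage content has not been determined.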